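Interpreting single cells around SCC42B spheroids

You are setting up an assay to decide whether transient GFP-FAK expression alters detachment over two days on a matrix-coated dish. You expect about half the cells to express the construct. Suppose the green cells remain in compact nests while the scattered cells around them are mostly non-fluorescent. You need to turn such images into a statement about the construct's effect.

A quick report that GFP-FAK suppresses detachment would have the direction wrong. In SCC42B, this transfection promotes shedding, and reporter-negative cells account for most of it. Mock-transfected spheroids do not shed.

**Cause:** The non-fluorescent cells are affected too, probably through the influence of expressing neighbors. The correction is the same whatever the mechanism.

**Remedy:** Pair every transfection with a separate GFP-only culture, matched for spheroid size and the proportion transfected. Score each cell's reporter status and whether it is interior, at the edge or detached. Find the detached fraction of the total, positive and negative populations. For each population, subtract the GFP-only fraction from the GFP-FAK fraction, keeping independent transfections separate. Do not substitute invasion area for counting, since it rises by only about a fifth and can hide the change.

**Reporting:** Claim an effect on neighbors only if dye-labeled, never-transfected cells change when mixed with GFP-FAK transfectants and not with GFP-only transfectants. From the counts alone, report the overall change first, and then identify the population responsible.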